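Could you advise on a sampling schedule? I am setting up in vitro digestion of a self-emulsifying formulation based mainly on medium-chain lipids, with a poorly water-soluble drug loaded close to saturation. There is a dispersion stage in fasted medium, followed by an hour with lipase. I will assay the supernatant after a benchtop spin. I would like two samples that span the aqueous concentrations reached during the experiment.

Take one sample immediately before adding lipase and another about 5 minutes later, inhibiting the enzyme straight away. The first should be your maximum, because finely dispersed droplets keep their drug in the supernatant. The second targets the brief period when drug separates as dense oil and precipitate. Some subsequently redissolves, so the one-hour value can conceal the minimum.

Centrifuge both alike and pipette well above the settled oil. This schedule has been established for very few compounds, so confirm it with a short pilot that includes several early points.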